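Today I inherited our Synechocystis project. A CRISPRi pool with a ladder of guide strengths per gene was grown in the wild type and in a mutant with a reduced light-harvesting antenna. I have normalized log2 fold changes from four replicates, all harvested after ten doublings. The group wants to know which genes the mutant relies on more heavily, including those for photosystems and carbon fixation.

Some of these genes probably tolerate hardly any repression even in wild type. If they become touchier still, only the weakest guides will show it, and area between curves will average that away. So I need a second score.

I will fit fitness against strength with sigmoids whose intercepts are free to fall below zero. For every gene, I will compute mutant minus wild type twice, averaged over the range and at zero predicted strength. Any gene whose bootstrap 95% interval excludes zero for either becomes a candidate, and I will report the combined list.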